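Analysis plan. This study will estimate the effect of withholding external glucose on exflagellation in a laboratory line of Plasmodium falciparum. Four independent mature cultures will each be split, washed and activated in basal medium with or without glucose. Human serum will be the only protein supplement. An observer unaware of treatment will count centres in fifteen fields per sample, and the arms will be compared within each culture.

The primary comparison will use 0.1% serum (10 µL per 10 mL) throughout washing and activation, with either 11.1 mM glucose or none added. Residual glucose will be reported as approximately 5 µM by calculation. Conventional 10% serum would contribute about a hundred times that amount and mask the dependence.

Serum-free medium will not be used, because NF54 in Albumax-free RPMI gives irreproducible counts under that condition even with excess glucose. If, as seems likely, this reflects a requirement for another serum constituent, 0.1% provides enough of it, since NF54 then exflagellates maximally with glucose while failing to do so without.

Counts at 20 minutes will exclude cells that have only rounded and will be expressed relative to a same-culture reference containing glucose and 10% serum. The serum level will be accepted for this line and serum pool if the glucose arm matches that reference and the deprived arm lacks centres. Otherwise, serum will be titrated from 10% to zero, with and without glucose, in at least three independent cultures. The final comparison will use a level meeting both criteria.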